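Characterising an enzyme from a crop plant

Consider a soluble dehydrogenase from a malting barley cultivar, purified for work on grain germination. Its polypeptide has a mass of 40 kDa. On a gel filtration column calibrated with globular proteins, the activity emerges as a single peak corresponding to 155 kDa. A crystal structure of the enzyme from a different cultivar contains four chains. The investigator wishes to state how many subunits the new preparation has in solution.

The customary calculation divides 155 by 40 and accepts four because the crystal agrees. Its weakness is that elution measures hydrodynamic size. Calibration alone can be uncertain by about a quarter, elongated particles read high, and compact or dissociating ones read low. A hexamer can therefore pass for a tetramer, and rapidly exchanging species can share one peak.

Begin by aligning the preparation's actual sequence with the crystallised sequence. Look especially for cysteines, because one substitution can change the assembly. How often this happens is poorly known, so test it by running SDS-PAGE with and without reductant. An 80 kDa band lost on reduction suggests linked dimers, which may be building blocks of something larger. If it appears, compare native masses with and without DTT, or examine a variant lacking the cysteine.

Next comes the decisive step, which is to measure masses independently of shape, preferably in two ways. Native mass spectrometry covers roughly 0.2–40 µM, but needs volatile buffer and gives only relative abundances. Mass photometry accepts most buffers near 100 nM, but misses species below 30–40 kDa. Multi-angle light scattering removes the column's shape bias, although it averages unresolved species.

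Repeat the measurements at several concentrations and times after dilution. Shifting proportions indicate equilibrium, and for dimerisation one fits Kd = [monomer]²/[dimer]. Coexisting species in constant proportions suggest covalent or kinetic trapping.

If small-angle X-ray scattering is used, fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering yields only an average and inherits concentration errors. AlphaFold Multimer can suggest candidates at several copy numbers, but even models with ipTM above 0.85 need inspection for clashes and incomplete symmetry.

Finally, check agreement at comparable concentrations and report each species with its concentration, buffer, redox state and sequence variant. The enzyme may well be a simple tetramer. Until that is measured, report an apparent mass of 155 kDa and a provisional stoichiometry.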